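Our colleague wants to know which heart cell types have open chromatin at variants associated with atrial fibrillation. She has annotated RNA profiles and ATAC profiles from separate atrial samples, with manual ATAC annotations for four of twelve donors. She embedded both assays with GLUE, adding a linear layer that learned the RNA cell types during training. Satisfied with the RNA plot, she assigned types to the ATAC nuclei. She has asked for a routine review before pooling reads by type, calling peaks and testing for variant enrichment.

The labels should be redone before any reads are pooled. If cardiomyocytes are assigned to the fibroblast pool, their peaks go with them, and the enrichment may be credited to the wrong type.

The added layer is my main concern. Training on RNA labels seldom improves transfer to ATAC, and with GLUE the expected effect is lower accuracy, including on shared types. Her plot cannot reveal this, because it shows the very separation that the layer was trained to produce. The label loss may weaken alignment between the assays, but that cause has not been established.

She should first retrain GLUE without the layer, using counts, peaks and the usual peak–gene graph. She should then fit a 30-neighbor classifier to the finished RNA coordinates and apply it to the ATAC coordinates. Those calls become the working annotation.

An average tendency does not settle the matter for atrium, so she can give her version a fair test. Write its objective as the GLUE loss plus λ times the RNA cross-entropy, and run several weights, including zero, with identical seeds and the same neighbor classifier. For each shared type, calculate the fraction of manually annotated ATAC nuclei recovered correctly, and average these fractions. Select the weight on two annotated donors and judge it on the remaining two. The layer stays only if it beats zero by more than the runs differ among themselves.

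She should also inspect any ATAC population missing from the reference, since supervision can make such cells look confidently assigned. If recall is poor under both models, she can diagnose it in the annotated donors by dropping unshared types, matching proportions, and correlating each type's expression with its gene activity over 2,000 variable genes.

Peak calling and enrichment can then proceed, with cautious interpretation for types that remain hard to recover.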